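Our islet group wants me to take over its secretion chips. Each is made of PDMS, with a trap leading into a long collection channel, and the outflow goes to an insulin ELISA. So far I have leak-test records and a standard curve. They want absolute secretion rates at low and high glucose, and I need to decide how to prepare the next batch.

Most people would flush the chips with an MPC polymer such as Lipidure-CM5206 dissolved in ethanol, since ethanol hardly distorts PDMS. Yet that can leave protein sticking much as it would without treatment, and I would mistake lost insulin for weak secretion. Some swelling seems to be necessary to lodge the polymer in the surface. I therefore want nine volumes of chloroform for each volume of absolute ethanol, with the polymer at 0.5 wt%.

Once the chips are plasma bonded, I'll move to the fume hood. Mixing 18 mL chloroform and 2 mL ethanol gives 28.4 g of solvent, and multiplying by 0.005/0.995 calls for roughly 143 mg of polymer. I'll handle it with glass and PTFE, since it attacks polystyrene and acrylic. A sacrificial chip, exposed briefly at first, will tell me how long I can leave it in without deformation or peeling. Then I'll fill and drain the rest.

Islets must not meet residual solvent. My starting guess is a night of airing followed by vacuum, continued until the chips regain their size and stop losing mass. Afterwards I'll sterilise them and flush with buffer.

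I need three identical test channels: one untreated, one coated from ethanol and one coated from the blend. Each gets three hours of medium containing 0.2 mg/mL FITC-albumin, a water rinse and confocal imaging with unchanged settings. Residual adsorption is coated brightness divided by untreated brightness, after subtracting background from both. Only the blend should look clearly darker.

Support for this recipe is slim, and the mechanism is inferred, so I'll also measure recovery of insulin standards at our expected concentrations. Protection should outlast several rounds of ethanol cleaning and heat sterilisation, but I'll repeat the imaging on reused chips.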